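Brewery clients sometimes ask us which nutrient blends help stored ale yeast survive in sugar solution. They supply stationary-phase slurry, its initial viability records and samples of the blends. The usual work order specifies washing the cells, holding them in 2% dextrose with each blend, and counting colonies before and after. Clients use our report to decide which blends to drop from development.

1. Titrate dextrose from 0 to 110 mM (2%), sampling closely around 10 mM. That approximate plateau onset comes from one laboratory background, so ale strains need checking.
2. Test blends at the lowest concentration giving maximal, still measurable killing, because extra sugar can mask roughly thousandfold rescue without killing more control cells.
3. Run 2% alongside, comparing log10(blend survival / control survival) between concentrations, because replication alone cannot reveal masking.
4. Confirm that sugar remains, since exhaustion can mimic rescue.
5. Report benefits confined to low sugar as dose-dependent, so clients do not discard active blends.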